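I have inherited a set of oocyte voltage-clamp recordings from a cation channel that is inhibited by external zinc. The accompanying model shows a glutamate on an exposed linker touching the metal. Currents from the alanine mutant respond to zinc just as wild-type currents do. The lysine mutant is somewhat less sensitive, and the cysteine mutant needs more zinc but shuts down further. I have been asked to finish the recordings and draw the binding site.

My temptation is to count two responsive mutants against one and draw the bond. But alanine removes the carboxylate, and the channel doesn't care. Lysine could influence zinc from some way off, and cysteine could offer a contact that the native channel never makes. I could get both effects with a misplaced linker. Sites sometimes cope without one ligand, so my wording for now is "not required for inhibition, contact in doubt."

First I'll inspect open and closed models, noting which domain carries each plausible ligand and whether water reaches it. Alanine mutants of those other candidates deserve most of my oocytes.

At silent positions I'll add lysine for repulsion, cysteine for stricter geometry and, for aspartates, glutamate for length. Silence throughout would argue more strongly for dropping a residue. Histidine might spoil trafficking, and I'll only interpret constructs with decent surface expression and current.

Each batch needs submicromolar to millimolar zinc, with wild type and a mutant missing an essential ligand to show background block. I'll normalise to zinc-free current and compare a single component with I/I0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). K1 and K2 are the high- and low-affinity IC50 values, and f is the share inhibited through the high-affinity site. I need both K1 and f, since cysteine seems to change potency and depth, and neither is a binding constant. If one component suffices, the background control will help me tell a lost site from complete inhibition through it.

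Before drawing anything, I want distances from a zinc-bound structure, bearing in mind which state it captures. Any simulation starts without zinc restraints, and even a stable pose won't settle coordination. Other groups' results with such mutants are mixed, so I must test this reasoning against our channel's structure and remaining candidates. Meanwhile, the glutamate gets a question mark.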